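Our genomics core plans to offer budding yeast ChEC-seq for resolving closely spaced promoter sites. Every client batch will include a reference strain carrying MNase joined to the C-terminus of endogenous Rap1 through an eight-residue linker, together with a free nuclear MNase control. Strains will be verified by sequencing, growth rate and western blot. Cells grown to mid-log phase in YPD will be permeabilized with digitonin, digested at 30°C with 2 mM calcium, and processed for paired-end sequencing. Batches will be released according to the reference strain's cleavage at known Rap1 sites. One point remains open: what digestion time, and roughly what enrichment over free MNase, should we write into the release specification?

My first instinct is about 30 seconds and severalfold enrichment, because Rap1 is abundant, binds well-known sites, and has worked in ChEC. That assumes this fusion is expressed, binds normally, carries active nuclease, and holds that nuclease within reach of the DNA beside its site.

Sequencing and the western cover construction and expression. Rap1 is essential, so normal growth argues strongly for preserved binding. Calcium at 2 mM is routine, and free MNase accounts for the preferential cutting of open promoters. None of these checks establishes reach.

Rap1's DNA-binding domain lies in the middle of the protein, with more than 200 residues between it and the C-terminus, including a folded partner-binding domain. Eight residues span at most about 3 nm, and usually less. As I recall, the established Rap1 ChEC construct used a linker of roughly thirty residues. If the C-terminal domain sits away from the DNA, or partners hold it there, the shorter tether could leave MNase unable to cut beside the motif. I would then have a healthy strain with a perfect western and little enrichment. Longer digestion might merely accumulate cuts at accessible DNA, resembling the free control. Rap1's own flexible segments might supply enough reach, so I cannot say that it will fail, but neither can I borrow performance figures from a different geometry.

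That matters because a weak reference would fail good client batches, while a threshold lowered to accommodate it could pass nonspecific digestion.

The risk is too substantial for me to specify either a time or an enrichment yet. I would first compare the eight-residue fusion with a long-linker version and free MNase, in replicate time courses from zero through 30 seconds to about ten minutes. I would adopt the short linker only if it gives reproducible motif-flanking cleavage above free MNase, then set the specification from the chosen strain's earliest robust time point and its observed variation.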